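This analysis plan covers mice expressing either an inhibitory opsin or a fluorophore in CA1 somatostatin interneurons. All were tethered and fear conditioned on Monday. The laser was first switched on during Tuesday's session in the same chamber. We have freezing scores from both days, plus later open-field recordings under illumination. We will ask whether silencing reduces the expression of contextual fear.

Silencing during shocks can make retrieval depend on renewed silencing. That possibility, on which labs disagree, needs checking with counterbalanced off-on-off sessions in novel and training contexts. These mice, however, learned before any light was delivered, so silencing could not have become part of their memory.

We will therefore compare Tuesday's percent freezing between groups as usual, using Welch's t-test with one value per mouse and reporting the difference with its confidence interval. Lower opsin-group freezing, with comparable conditioning and open-field movement, will indicate impaired fear expression.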